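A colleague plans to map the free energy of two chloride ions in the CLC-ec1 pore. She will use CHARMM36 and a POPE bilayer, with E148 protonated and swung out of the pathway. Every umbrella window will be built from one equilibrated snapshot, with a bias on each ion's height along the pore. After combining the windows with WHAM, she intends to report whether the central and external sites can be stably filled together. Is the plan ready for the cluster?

The plan needs one more coordinate, the χ1 torsion of F357. Although this residue binds chloride through its backbone, its side chain controls the feature she wants to report. Under her conditions, the two-ion minimum is present with χ1 held near −160°. It is absent with χ1 held near −70°, or left free in short windows. Her map would blend whichever rotamers the windows happened to visit. Rare flips might explain the missing minimum, but the restraint might also be propping up an unfavorable state.

I would revise the plan as follows.

1. Prepare two sets of windows, one with χ1 restrained near −160° and one near −70°. Budget for two extra maps.
2. In both sets, space the windows 0.5 Å apart and bias the ions at 20 kcal/mol/Å². Run each for 500 ps and drop the first 50 ps.
3. Solve the sets separately, and label each map as conditional on its rotamer.
4. Compute a χ1 profile for every occupancy, because the bound ions shift the rotamer preference. Use windows every 10° at 20 kcal/mol/rad², starting from both rotamers. This checks internal consistency, though nobody has ranked it against other checks.
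5. For the stability question, first try biasing χ1 together with the ion positions z. Continue until runs begun in either rotamer agree, then integrate out the torsion: W(z) = −kT ln ∫ exp[−W(z, χ1)/kT] dχ1.

The last step matters most for her conclusion, since a well in a restrained map leaves out the cost of adopting that rotamer. If the integrated map conflicts with experiment, she should examine the force field and protonation states. She should base her claim on that map, whether or not the two-ion well survives.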